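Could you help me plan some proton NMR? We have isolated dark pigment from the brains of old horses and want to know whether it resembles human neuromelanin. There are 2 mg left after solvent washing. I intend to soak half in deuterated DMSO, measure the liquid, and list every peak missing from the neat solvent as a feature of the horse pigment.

Hold off on that list, because compounds merely clinging to the granules would qualify too. Give the powder 48 hours of very slow stirring in 0.7 mL DMSO-d6; sonication is unnecessary. Spin it down and measure the liquid with water suppression and thousands of scans. Repeat on that same pellet with fresh solvent two or three times, then measure diffusion by DOSY. Shortlist only persistent, slowly diffusing signals. With human pigment, roughly a twentieth dissolves and an aromatic peak at 7.2 ppm washes away. Horses may differ, so let your successive extracts decide.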